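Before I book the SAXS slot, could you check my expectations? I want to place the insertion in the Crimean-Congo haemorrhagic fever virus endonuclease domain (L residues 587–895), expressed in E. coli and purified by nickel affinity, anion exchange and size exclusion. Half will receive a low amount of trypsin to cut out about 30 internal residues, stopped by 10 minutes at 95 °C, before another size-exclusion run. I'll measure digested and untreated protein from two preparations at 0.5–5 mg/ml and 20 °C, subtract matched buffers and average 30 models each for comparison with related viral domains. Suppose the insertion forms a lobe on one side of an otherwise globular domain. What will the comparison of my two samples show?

To locate the lobe by difference, the core must stay folded. Trypsin alone might allow that, since cleaved fragments often remain associated. Ten minutes at 95 °C, though, will very likely unfold the domain, and the separated pieces are much more likely to aggregate than reassemble. Only the digested half gets heated, and size exclusion cannot restore its fold. I would stop digestion with AEBSF, run the column cold, and check folding by circular dichroism before booking.

As planned, expect a lobed globule from the untreated protein, and aggregates, disordered fragments or too little soluble material from the digest. Their difference won't place the insertion.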